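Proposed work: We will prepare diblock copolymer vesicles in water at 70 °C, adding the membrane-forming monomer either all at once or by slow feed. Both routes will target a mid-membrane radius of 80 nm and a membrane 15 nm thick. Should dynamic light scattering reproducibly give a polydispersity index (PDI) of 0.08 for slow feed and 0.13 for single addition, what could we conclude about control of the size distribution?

Colleague's assessment: This paragraph asks a modest difference in a derived index to stand for a difference in structure. When many kinds of population collapse onto one number, one cannot work backwards from the number to the population, least of all if some members are barely counted.

Here the number comes from faint curvature in a decay weighted by scattered intensity, which is probably why it discriminates so poorly. Slow feed might leave small spheres among uneven vesicles, while single addition gives even vesicles with a little aggregate. You would then publish the inferior route as the improvement.

You could report the z-averages and PDIs, but uniformity and ranking would remain unestablished. A PDI of 0.08 is compatible with a radius spread near 15% or near 30%, so it justifies neither "narrow" nor "narrower than 0.13", and √PDI cannot supply the width.

Please add transmission electron microscopy of both products to establish morphology, and small-angle X-ray scattering at about 1% w/w. Reach below the first radius minimum, around q = 0.04 nm⁻¹, and do not confuse it with the thickness minimum around 0.4 nm⁻¹. Fit separate Gaussians for radius and thickness, fixing the stabiliser's radius of gyration at √(contour length × Kuhn length/6) and modelling smearing. Claim better control only if slow feed gives the smaller fitted relative spread in radius and the images support it.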